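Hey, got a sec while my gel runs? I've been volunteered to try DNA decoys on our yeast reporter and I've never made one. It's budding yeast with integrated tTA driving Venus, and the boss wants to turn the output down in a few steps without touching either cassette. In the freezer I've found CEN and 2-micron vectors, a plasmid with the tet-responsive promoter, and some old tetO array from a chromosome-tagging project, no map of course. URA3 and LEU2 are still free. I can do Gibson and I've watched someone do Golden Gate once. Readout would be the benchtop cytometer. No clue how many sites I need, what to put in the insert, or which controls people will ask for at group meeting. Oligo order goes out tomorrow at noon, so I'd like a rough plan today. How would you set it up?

I'd put bare tetO arrays on the 2-micron URA3 vector, aiming for 0, 7, 14 and 28 sites. Its high copy number gives you the best chance of soaking up tTA. CEN gives tighter distributions but weaker effects, so keep it for milder steps.

Check the promoter plasmid's map today. If it has the usual seven operators, order Gibson primers with 30-base overlaps that amplify just that block from unique flanks. Leave out the core promoter, because bare operators tend to bind tTA better than those in an intact promoter, so you should get more knockdown per site. Add XbaI at one end and SpeI then PstI at the other, provided they cut nowhere else, so you can double the array by restriction cloning, since Gibson struggles with repeats. If it has only two operators, order annealing oligos carrying three or four with varied spacers. Add flanking sequencing primers too.

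Send the mystery array for whole-plasmid sequencing, as it could provide your strongest decoy. Clone everything in a recA strain at 30 °C and check insert lengths.

For controls, use empty vector, a Venus-free strain, a similar length of nonbinding DNA, and doxycycline to define fully off. Run three or four transformants each in log phase in SC minus uracil, collecting 20,000 cells. Show histograms alongside medians, because 2-micron copy number varies widely, and record growth rates.

If the knockdown is too weak, add a second array on LEU2.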